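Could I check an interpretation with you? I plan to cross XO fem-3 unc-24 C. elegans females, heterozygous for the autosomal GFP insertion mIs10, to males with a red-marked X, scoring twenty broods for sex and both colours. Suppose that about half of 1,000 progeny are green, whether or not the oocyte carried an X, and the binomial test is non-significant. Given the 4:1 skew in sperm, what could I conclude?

The informative comparison is GFP inheritance within each oocyte class, since even strong segregation away from the X could leave the pooled total near half. The cross permits this comparison. Red hermaphrodites and non-red males come from X-bearing oocytes, red males come from oocytes lacking an X, and embryos with no X die. That loss depends on the fertilising sperm, so it does not bias GFP frequency within either class.

If the two oocyte types are similarly common, 1,000 survivors provide roughly 670 and 330 animals, giving 95% margins of about four and five percentage points. A 4:1 skew would produce about 20% green in one class and 80% in the other, far outside those limits.

One concern is that the fem-3 background might itself alter segregation. However, fem-3 acts in sex determination, directing whether germ cells become sperm or oocytes, and mutant females make functional oocytes with no established defect in how the spindle partitions chromosomes. To mislead here, the mutation would have to erase a strong bias almost completely while leaving meiosis otherwise working. That is not formally excluded, but it is unlikely.

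The supported conclusion is that mIs10 segregates essentially independently of the X in these XO oocytes, with no skew approaching that in sperm. The strong bias therefore appears to depend on spermatogenesis or the male context, rather than following automatically from an unpaired X. A bias of a few percentage points remains possible, so the result is best reported as the proportion green, with its confidence interval, for each oocyte class.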